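A pharmacologist would naturally assume that a gene which reaches full expression while protein synthesis is blocked never needed new protein. Yet some transcripts are held back at one hour and recover by two, probably through stress signalling and missing repressors. Measure only then, and you misclassify them.

An immunologist might similarly decide that mangabey blood cells make little interferon. Their burst is brief, and if secretion is stopped too late, the protein has left the cells before it can be stained. Both researchers arrive after the telling difference has gone.

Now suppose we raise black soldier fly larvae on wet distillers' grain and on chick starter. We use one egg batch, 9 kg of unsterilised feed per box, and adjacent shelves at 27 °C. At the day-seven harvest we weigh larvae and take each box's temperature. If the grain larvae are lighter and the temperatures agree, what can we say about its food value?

Notice that we ask one late observation to vouch for a week, when anything short-lived will have had time to subside. Fermentation heat is our interferon burst, and the agreeing thermometers are our recovered transcripts. We could underestimate the thermal difference and condemn a useful feed.

So we can say only that the larvae grew less. Substrates self-heat on different timetables, and neighbouring boxes can differ by more than 20 °C around day three yet be close by day seven. With only the final reading, write that earlier temperatures are unknown, and that heat and nutrition both remain possible. To do better, record every core at least daily from setup, and check whether growth slowed during or after heating.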